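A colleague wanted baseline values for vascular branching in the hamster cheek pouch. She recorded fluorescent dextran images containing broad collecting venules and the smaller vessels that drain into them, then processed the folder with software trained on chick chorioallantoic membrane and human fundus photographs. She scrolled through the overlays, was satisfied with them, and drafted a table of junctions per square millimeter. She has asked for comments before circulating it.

The table should wait until the collecting venules have been examined closely. In skinfold chamber fluorescence, software trained this way can turn a single broad vessel into a lattice and place several markers on one fork. Counts can approach ten times a manual count, yet the false links are so short that length and overall appearance remain convincing. That evidence is slim and errors vary with tissue, so the cheek pouch needs its own check.

She should settle whether capillaries are included, then ask one person to mark junctions on raw regions containing the broadest venules, along with a fine-vessel region. Next she should enlarge the overlays, starting with those venules. Any loop, parallel track or rung within a lumen is false, as is any second marker on a fork. She should record these two errors separately, followed by artifacts and missed branches, and divide automated by manual counts for each region.

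If false junctions are common, the baseline needs manual counts or a retrained model. Even a consistent bias would spoil a table of absolute values.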